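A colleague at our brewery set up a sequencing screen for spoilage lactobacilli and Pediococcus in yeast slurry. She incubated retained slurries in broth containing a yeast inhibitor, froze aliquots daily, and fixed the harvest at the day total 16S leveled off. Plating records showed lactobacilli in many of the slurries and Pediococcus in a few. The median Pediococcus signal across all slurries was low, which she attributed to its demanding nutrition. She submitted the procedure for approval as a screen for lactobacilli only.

A total signal from a mixed culture describes its dominant members and says little about the rest. Pediococcus could still have been multiplying after 16S flattened. The overall median cannot settle this, because most slurries were negative and the median mostly describes them. Nor do its needs in pure culture prove that it cannot grow amid slurry material and other bacteria.

Before narrowing the screen, she should run target-specific qPCR on the saved aliquots, using equal DNA input. For each target, she should draw one curve for plate-positive slurries and another for plate-negative ones, starting at time zero. If the series ends at the 16S plateau, or a target is still climbing at the last point, she should repeat it for longer. The harvest belongs where the targets are jointly highest in the positives and distinguishable from the negatives.

Pediococcus may indeed fail in this broth, but the evidence for that would be a curve that never rises in known positives. With so few of those available, she should confirm the chosen day on separate slurries.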